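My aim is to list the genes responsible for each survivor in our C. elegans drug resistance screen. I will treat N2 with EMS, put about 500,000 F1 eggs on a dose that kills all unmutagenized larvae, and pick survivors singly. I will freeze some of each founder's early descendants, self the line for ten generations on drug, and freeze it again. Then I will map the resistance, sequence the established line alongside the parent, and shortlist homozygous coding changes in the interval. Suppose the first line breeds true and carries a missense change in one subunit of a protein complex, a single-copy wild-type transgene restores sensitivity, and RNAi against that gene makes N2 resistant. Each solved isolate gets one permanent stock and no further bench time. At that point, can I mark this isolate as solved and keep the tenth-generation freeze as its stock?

The evidence for this gene is strong. EMS leaves many linked mutations, but rescue by a single wild-type copy singles this one out with little risk of an overexpression artifact. RNAi independently shows that reducing its function gives resistance. I am comfortable that the missense change explains the established line.

My aim, however, is to explain the survivor, and that animal was an F1, heterozygous for its new mutations. Would one copy of this allele have saved it? It might, if the gene is dosage-sensitive or the altered subunit poisons the complex. Yet the rescued strain carries both mutant and wild-type copies and is sensitive. Its dosage is not identical to the founder's, but it gives me reason to suspect that a simple heterozygote would have died.

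The founder may therefore have had help, perhaps from a second heterozygous mutation weakening another subunit of the same complex. Ten generations on drug are ten further rounds of selection, during which the basis of resistance can change. Once the missense allele became homozygous and sufficient, the second mutation would no longer be needed. It could drift away, and if it were lethal or costly when homozygous, selfing would tend to remove it. Even if it lingered as a heterozygote, my shortlist would exclude it. Mapping, rescue and RNAi would all come out just as described, while I recorded one gene and discarded the only stock likely to hold the other.

A lucky escape by the founder is also possible, though complete killing of unmutagenized larvae makes me reluctant to assume it. I cannot tell which history is right, but one cross addresses the central doubt.

I will leave the isolate open and keep the early freeze while I cross the line to N2 and test heterozygous eggs at the screening dose, bringing the allele in through the father. If they survive well, I can mark it solved and keep the tenth generation. If they die, the early freeze becomes the stock, and I sequence it for the missing contributor.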